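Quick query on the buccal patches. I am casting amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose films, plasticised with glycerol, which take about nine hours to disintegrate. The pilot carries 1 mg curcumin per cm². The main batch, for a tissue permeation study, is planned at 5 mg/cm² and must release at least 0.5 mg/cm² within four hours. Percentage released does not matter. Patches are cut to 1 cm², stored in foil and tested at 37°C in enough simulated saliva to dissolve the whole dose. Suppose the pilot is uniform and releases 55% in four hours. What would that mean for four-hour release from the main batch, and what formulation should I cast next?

Your pilot would deliver 0.55 mg/cm², and the main batch needs only 10% of its load to pass, which looks comfortable. Whether it is depends on what happens to the curcumin between the dry film and the sampling tube.

Uniformity in the pilot suggests that casting works, and foil limits light and moisture, so I would not expect the main loss before wetting. At the far end, the bath can dissolve the whole dose, so bulk saturation is no obstacle. Curcumin can degrade in neutral medium, but that loss is already included in the pilot figure and should not grow disproportionately with loading.

The awkward step lies between them. Saliva enters a film that remains a gel throughout the four hours, and the amorphous particles dissolve into the small volume of water trapped there. That curcumin is supersaturated, however large the bath outside. It can either diffuse out or crystallise in place, after which it dissolves very slowly and is discarded with the spent patch. HPMC inhibits crystallisation, but five times the load leaves much less polymer per particle, while thickening the film to compensate lengthens the way out.

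If the gel simply held a fixed dissolved concentration, extra loading would sustain or improve release. But once crystals form, they consume the amorphous material and pull that concentration down, so the absolute amount released can fall. The pilot's 0.55 mg/cm² is therefore no floor, and it has almost no margin. The remedy is to free the particles sooner, using a matrix that breaks up within the test period.

A 55% pilot would not establish that the main batch passes. Crystallisation inside the slowly disintegrating HPMC could push release below 0.5 mg/cm², which I consider a substantial but unproven risk. Cast the same nanoparticles at 5 mg/cm² in glycerol-plasticised hydroxypropyl starch, aiming for disintegration well within four hours. I am moderately confident that this will pass. Confirm its four-hour release before committing tissue.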